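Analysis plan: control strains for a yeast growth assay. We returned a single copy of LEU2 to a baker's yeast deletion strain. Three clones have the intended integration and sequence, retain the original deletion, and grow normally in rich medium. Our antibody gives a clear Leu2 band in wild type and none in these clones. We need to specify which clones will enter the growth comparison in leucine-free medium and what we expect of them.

The clones are genetically correct, and the blot has only been shown to detect wild-type amounts. Growth may need much less enzyme, so blank lanes justify neither exclusion nor a prediction of failure. We will test all three beside wild type and the deletion strain in three independent experiments. Using fold growth at a preselected time, we will report each clone's rescue as (clone − mutant)/(wild type − mutant). Values near one, meaning full rescue, are plausible. We do not know the minimum enzyme requirement, so the growth measurements will decide.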